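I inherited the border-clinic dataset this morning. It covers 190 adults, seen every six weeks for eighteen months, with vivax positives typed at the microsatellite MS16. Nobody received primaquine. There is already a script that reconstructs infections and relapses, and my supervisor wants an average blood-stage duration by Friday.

My instinct is to quote the posterior mean, give or take. But that assumes I could miss equally in either direction. With only MS16, an allele seen in March and June could be one infection or an infection plus relapses, and this sort of model leans toward the chopped-up version. I should expect both duration and the wait until relapse to come out low.

So most of my week goes to simulation. I'll make six-weekly datasets with means of one, two, four and six times whatever the script gives, varying shape, detection and relapse rate too. Then I'll rerun it with the priors left alone. If the fourfold datasets return my number, a fourfold longer mean stays on the table.

I'll also tally positive streaks and try removing relapses. Scattered single positives and little change would make short infections more believable, though we could simply be missing parasites.

Unless the long means come back intact, Friday's sentence will be: "This is probably a minimum for mean detectable duration, and the truth may be well beyond the interval."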